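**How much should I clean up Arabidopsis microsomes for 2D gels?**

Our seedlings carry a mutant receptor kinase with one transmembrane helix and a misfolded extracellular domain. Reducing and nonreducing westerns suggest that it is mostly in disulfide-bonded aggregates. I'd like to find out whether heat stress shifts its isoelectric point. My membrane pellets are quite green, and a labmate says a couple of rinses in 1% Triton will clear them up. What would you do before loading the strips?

I would accept some green and rinse only with detergent-free buffer, if at all. Triton can convert membrane-embedded aggregates into bigger ones that withstand urea, thiourea, CHAPS and DTT together. A cleaner-looking preparation could therefore deliver far less receptor to your strip. That warning comes from limited work in yeast, so test it on your seedlings.

Take drained, untreated microsomes and suspend them straight in 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. The CHAPS is acceptable as part of this complete mixture. Give them an hour of mixing at room temperature, followed by 45 minutes at 16,000 × g and 20°C. Carry a small Triton-rinsed portion through the same steps.

Boil each remaining pellet in 4% SDS with DTT and run a western with equal proportions of pellet and supernatant. The supernatant's share of the combined signal is your recovery, and you should reject any rinse that lowers it. Add ampholytes to 0.5% for focusing, and blot the 2D gel as well, because dissolving does not ensure that the receptor will focus.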